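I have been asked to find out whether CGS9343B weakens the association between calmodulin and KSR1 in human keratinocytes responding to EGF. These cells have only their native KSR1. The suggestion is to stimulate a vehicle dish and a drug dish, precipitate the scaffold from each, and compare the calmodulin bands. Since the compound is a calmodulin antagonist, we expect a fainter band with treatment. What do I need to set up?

I should not count on a fainter band. In serum-starved mouse embryo fibroblasts with about ninefold excess KSR1, EGF removes nearly all the associated calmodulin within about a minute. CGS9343B prevents that loss and leaves resting binding alone. Two stimulated dishes would make it look as though the drug increased binding, while two resting dishes would show nothing. My cell type and expression level are different, so I need a design that checks for this pattern.

First, I will put 1 mM calcium in the lysis and wash buffers and omit EGTA, since chelation abolishes binding. I need not assume that a long precipitation will erase a difference, because in the fibroblasts it survives for hours.

Second, I will establish what EGF does alone. After 16 hours without serum, cells will get 100 ng/ml EGF for 0, 1, 5 or 10 minutes, and I will precipitate KSR1 alongside an IgG control.

Third comes the part that matters most. I will give vehicle or 40 μM CGS9343B throughout starvation and harvest each both with and without 10 minutes of EGF. All four conditions will run together, in at least three independent experiments.

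Fourth, I will confirm that pretreatment does not change viability, protein abundance or resting MEK and ERK binding.

Fifth, I will calculate R as calmodulin signal divided by precipitated KSR1 signal, with resting vehicle scaled to 1. Within each treatment, R(stimulated) − R(resting) will be about −1 for complete loss and about 0 for none. A zero with drug means protection only if the vehicle cells show a loss.

Before attributing any protection to calmodulin, I will blot the inputs for phosphorylated EGF receptor, since a fall would point to an upstream block. With receptor activation intact, a structurally unrelated antagonist would be the first thing to try.

I am replacing the two-dish plan with four conditions and reading each stimulated sample against its own resting partner.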